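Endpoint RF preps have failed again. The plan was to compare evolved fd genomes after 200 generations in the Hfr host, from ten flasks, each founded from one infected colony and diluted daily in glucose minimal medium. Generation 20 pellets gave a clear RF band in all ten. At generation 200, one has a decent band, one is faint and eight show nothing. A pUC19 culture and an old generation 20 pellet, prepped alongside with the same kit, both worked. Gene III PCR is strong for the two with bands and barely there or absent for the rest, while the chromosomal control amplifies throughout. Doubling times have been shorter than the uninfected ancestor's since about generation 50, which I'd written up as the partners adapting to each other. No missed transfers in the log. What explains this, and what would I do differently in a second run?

Most likely, phage-free cells have taken over eight flasks and may be spreading in the faint one. Your controls clear the kit, and PCR independently shows that fd is scarce. Plain daily dilution can lose an unselected filamentous phage, probably because copy number and output fall in established infections and some daughters inherit none. Where infection slows growth, cured cells that resist reinfection, usually through losing functional F pili, can also win. Fast growth can outlast the phage and probably reflects adaptation to glucose medium, perhaps plus phage loss, so withdraw the coadaptation claim for now.

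To confirm, titre supernatants on the ancestor and test about 20 colonies per flask by gene III PCR. Challenge negative clones with fd and MS2. Resistance to both points to a pilus defect, while sensitivity suggests that transmission was too poor to maintain infection. PCR on any archived samples will date the loss, and the two positive lines are still worth sequencing, using overlapping amplicons if RF is scarce.

Next time, add about 1% uninfected ancestor at every transfer to sustain new infections. Grow it overnight from frozen stock, dilute 1:100 and add the same volume as you transfer, adjusting if densities differ. Include uninfected control lines with the same supplement, since it adds gene flow. That fraction is a starting point for fd, so freeze samples, titre and score carriage every 10 to 20 generations.

If only phage evolution matters, transfer filtered phage onto fresh ancestral host each day, which stops resistance accumulating. If both partners must evolve without added hosts, use fd carrying an antibiotic marker under selection, accepting that this enforces carriage and can favour defective phage. Selecting for an Hfr marker alone will not preserve pili or phage. Viable generation 20 stocks, if you have them, could provide a head start once checked for resistant cells.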